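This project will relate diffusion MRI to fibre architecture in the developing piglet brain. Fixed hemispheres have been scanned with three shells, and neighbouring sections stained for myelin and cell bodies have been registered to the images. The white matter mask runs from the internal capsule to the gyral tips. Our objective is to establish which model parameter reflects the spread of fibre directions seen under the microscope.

**Primary model.** We will inspect correlations among both stains' area fractions and dispersions, then enter all four, centred, into one regression with an intercept. Outcomes will be each shell's l=0 and l=2 invariants.

**Rationale.** Dispersed regions are often lightly myelinated. A dispersion-only slope would inherit a small spherical mean shift, enough to favour extra-axonal replacement of axons, because both explanations reduce anisotropy similarly.

**Attribution.** Slopes multiplied by each metric's 0.1th to 99.9th percentile range will define Δy, with voxel-bootstrap covariance C. About 20,000 draws from piglet-appropriate priors will provide each candidate's derivative mean μ and covariance Σ at baseline, with fractions perturbed in opposing pairs. We will integrate the likelihood N(aμ, a²Σ + C) over signed a and normalise across candidates.

**Checks.** Winners that fit poorly on pattern plots and chi-squared distance will be reported as unexplained. Evidence for this approach is thin, so we will also fit each metric separately to see whether adjustment matters in piglets. Unmyelinated axons will remain unaccounted for.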